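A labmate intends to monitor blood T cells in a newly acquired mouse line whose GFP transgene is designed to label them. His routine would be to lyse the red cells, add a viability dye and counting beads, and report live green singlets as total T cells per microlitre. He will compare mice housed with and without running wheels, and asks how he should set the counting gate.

A quick tally of green events would omit any T cells lacking GFP signal, and the gated data would never reveal the omission. Such a gap is known among splenic conventional dendritic cells in one CSF1R reporter chicken line. Whether these mice have one is an open question, so he should check without borrowing a correction from birds.

By default, he should add antibodies against CD45 and CD3 and select double-positive cells from all live singlets, confirming the gate with fluorescence-minus-one controls. T cells per microlitre then equal (T cell events ÷ bead events) × (beads added ÷ microlitres of blood). GFP comes afterwards, to describe the cells already counted.

If he needs an antibody-free routine, he should first stain about three mice from each housing group and one wild-type control. He should acquire without a GFP threshold, count the T cells outside his proposed gate, and verify that the green cells are T cells. He can adopt the shortcut if the mismatch is negligible in both groups. Otherwise, he should count by antibody staining.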